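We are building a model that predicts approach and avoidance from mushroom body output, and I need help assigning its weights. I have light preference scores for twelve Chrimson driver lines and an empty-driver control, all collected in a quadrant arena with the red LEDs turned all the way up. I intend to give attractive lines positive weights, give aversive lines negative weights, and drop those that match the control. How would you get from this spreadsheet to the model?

Hold off on fitting, because both the signs and the omissions could depend on your LED setting. An activation effect can disappear or reverse as light increases. Your model could therefore omit a contributing cell or give it a sign that holds only in very bright light. The evidence for this covers few cell types, so check your own lines as follows.

1. Retest at 1, 5, 20 and 100 percent, including the lines you meant to drop. This matters far more than adding flies at maximum. Extend the range where possible if an effect appears only at one end.
2. Run genetic controls at every setting, with light confined to the choice period. Control flies can themselves switch between avoiding and approaching light, so your existing baseline cannot serve for other doses.
3. Change only intensity. Log irradiance at the flies, pulse frequency, duty cycle and duration. Mean irradiance is peak irradiance times duty cycle. Measure again in any arena with a different diffuser.
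4. For every line and dose, calculate mean experimental preference minus mean control preference, with a confidence interval. Correct for multiple comparisons and test the genotype-by-dose interaction. A significant result beside a nonsignificant one does not show that two doses differ.
5. Inspect walking. Flies that stall in a lit quadrant can be scored as liking it.
6. Repeat effective doses in fresh flies, ideally recording the neuron at both effective and ineffective settings.

Then build the model. Where replicated effects agree in direction, use that sign and state the range tested. Where they reverse, treat the sign as dependent on dose and see whether your predictions survive either choice. Keep a line whose effect replicates only in dim light. Consider dropping a line only if its effect is negligible across the range, and publish every dose alongside the weights.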